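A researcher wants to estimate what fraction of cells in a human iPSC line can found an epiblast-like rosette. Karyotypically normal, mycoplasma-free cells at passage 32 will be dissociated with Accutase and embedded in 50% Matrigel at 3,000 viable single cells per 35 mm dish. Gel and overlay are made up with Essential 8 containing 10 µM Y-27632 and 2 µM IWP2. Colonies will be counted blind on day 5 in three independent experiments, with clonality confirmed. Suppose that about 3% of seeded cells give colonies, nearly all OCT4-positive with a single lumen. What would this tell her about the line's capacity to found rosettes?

Three percent of 3,000 cells is about 90 colonies per dish, enough to keep counting error near a tenth of the estimate. To be counted, however, a cell must survive dissociation, proliferate in isolation, and then polarise around a lumen. The yield combines all three steps, so the task is to work out where the other 97% were lost.

Abnormal or contaminated cells could distort the result, but the karyotype and mycoplasma checks make that unlikely, and confirmed clonality excludes aggregation. IWP2 could matter because it blocks Wnt secretion, yet primed human cells generally remain pluripotent without Wnt, and the OCT4 staining agrees. Sustained ROCK inhibition could alter lumen shape, but nearly every colony has a single lumen. There is therefore little sign of cells that grow and then fail to organise.

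That leaves survival and early growth. A few thousand cells in roughly two millilitres barely condition their medium, and embedded single cells cannot readily find neighbours to restore cadherin contacts. Essential 8 is also lean, lacking the albumin that cushions isolated cells against stress, though labs report mixed results on whether albumin is needed once Y-27632 is present. Y-27632 reduces death after dissociation without abolishing it, and viability at seeding says little about the following day. Perfectly competent cells could easily be lost under these conditions. Three independent experiments would reproduce that loss faithfully, and the day 5 count cannot distinguish it from an intrinsic inability to found a rosette.

The result would show that at least about 3% of cells can found rosettes, and that nearly all clones that grow do so. It would not establish a rare founder subpopulation. Survival is probably the main limit, although the competence of the lost cells remains unknown. She should report the figure as clonal efficiency under these conditions and, before interpreting it as capacity, run one parallel arm at the same density with an albumin-containing cloning supplement. A substantial rise would show that the culture conditions had set the number.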